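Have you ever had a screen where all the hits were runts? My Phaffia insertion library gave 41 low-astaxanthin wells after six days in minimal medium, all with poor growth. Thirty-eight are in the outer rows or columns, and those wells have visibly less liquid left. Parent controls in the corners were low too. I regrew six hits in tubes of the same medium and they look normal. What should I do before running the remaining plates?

An all-runt hit list is a classic screening artefact, and yours almost certainly comes from edge evaporation. The lost volume, low corner controls and normal tube cultures all agree, so fix the plate conditions before continuing.

1. Fill the outer wells with sterile water and use the inner 60. Add breathable seals, humidify the incubator and keep plates away from the fan.
2. Hold at 20 to 22 °C with even lighting and good shaking, since temperature, light and oxygen all affect Phaffia pigment.
3. Run a parent-only plate for the full six days, weighing it before and after. Aim for under about 10% liquid loss and no positional trend in growth or colour. If a trend persists, move to deep-well or 24-well plates.
4. Inoculate from evenly grown precultures and scatter parent controls across each plate.
5. Score astaxanthin per unit biomass against the plate median, and list poor growers separately. Retest those in supplemented medium, because minimal medium also exposes auxotrophs.

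Rescreen the plates you have already run, as the artefact could have hidden real mutants. The six that regrew normally can be dropped, but give the three interior hits a tube test if they were not among them. It is also worth pinning the library onto YM agar, where white, yellow or pale colonies of normal size are easy to spot.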